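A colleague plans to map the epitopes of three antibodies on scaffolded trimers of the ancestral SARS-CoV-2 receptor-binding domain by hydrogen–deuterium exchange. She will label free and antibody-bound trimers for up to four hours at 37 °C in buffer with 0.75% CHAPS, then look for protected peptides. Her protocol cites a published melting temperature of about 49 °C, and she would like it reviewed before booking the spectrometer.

The labelling temperature needs changing. At least one such trimer melts near 37 °C in 0.75% CHAPS, so apparent protection could reflect an antibody holding the fold together. The published figure apparently comes from detergent-free buffer, though that doesn't prove CHAPS causes the gap. Since labs see differing detergent effects, she should melt one batch with and without CHAPS in a single run. Free trimers have no established safe temperature, but 25 °C is the first to try. She should label there if her CHAPS curve is still at baseline, and otherwise go colder.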